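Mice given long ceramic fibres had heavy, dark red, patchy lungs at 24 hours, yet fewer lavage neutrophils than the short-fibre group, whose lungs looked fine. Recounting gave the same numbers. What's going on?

Most likely the long fibres caused the worse injury, and lavage failed to sample it. Heavy, dark red, patchy lungs suggest oedema, haemorrhage and collapse. Fluid may bypass plugged or consolidated regions and wash the healthier ones, while neutrophils stay trapped in fibrin, around fibres or in the interstitium. Recounting cannot correct that, so don't read the low number as less inflammation.

The mechanism is uncertain, so check recovered volumes, then protein and LDH in any saved supernatant. Poor return with high protein supports it, although normal values don't exclude it. The deciding test is histology of unlavaged lungs, also at 24 hours, with H&E and Ly6G staining. Score every lobe on coded slides, since lesions are patchy. If lesions are severe and neutrophil-rich, treat the count as a probable underestimate of unknown size. Show both readouts and report the ranking as unresolved.

The second possibility is that fibre bundles blocked the airways during dosing. Long fibres tangle easily, and a plug can cause collapse and local bleeding while keeping the dose from the alveoli. Look for clumps in the suspension and for bronchial plugs with few fibres beyond them. If you find these, disperse in saline with about 0.6 mg/mL mouse albumin, lower the concentration and mix before each dose.

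Third, neutrophils may have been recovered but lost before counting, through lysis or trapping in clots and fibre clumps. Smudged cells, debris and low viability would point this way. Use cold PBS with EDTA, process promptly and avoid straining. If the fluid was bloody, make sure you are comparing absolute neutrophil numbers from nucleated cell counts.

Next time, pilot the present long-fibre dose only if the mice tolerated it, alongside a third and a tenth of it, with harvests at about 6 and 24 hours. Lungs like these warrant close monitoring for laboured breathing and a word with your vet. Allocate separate lavage and histology mice in every group, including vehicle, and rank on both readouts. If mice are scarce, tie off the left lung for histology and lavage the right with three 0.4 to 0.5 mL washes, recording each return. If recovery stays poor or the readouts disagree, use flow cytometry of digested lung or tissue myeloperoxidase as your main neutrophil measure.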